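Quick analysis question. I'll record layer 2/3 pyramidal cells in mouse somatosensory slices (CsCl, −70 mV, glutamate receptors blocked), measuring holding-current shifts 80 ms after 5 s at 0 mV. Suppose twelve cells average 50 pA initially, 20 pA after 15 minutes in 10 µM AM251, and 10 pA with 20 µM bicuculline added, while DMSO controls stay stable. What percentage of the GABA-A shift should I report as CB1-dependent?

My electrode sums every current flowing at 80 ms, including calcium-activated tails, so only the bicuculline-sensitive part counts as GABA-A. Removing the resistant 10 pA leaves 40 pA initially and 10 pA in AM251. If CB1 played no part, I'd expect the total to stay near 50 pA, and the stable DMSO controls argue against rundown.

Could inverse agonism explain the drop? Suppressing constitutive CB1 activity might move the resting current, but I'm measuring a shift from each pre-step baseline, so a steady offset cancels. Constitutive activity would have to control most of the evoked response, which seems less likely than endocannabinoid release after five seconds of calcium entry. Even then, the response would be CB1-dependent.

I'm also assuming that AM251 spares the non-GABA tail. Even if it had halved that tail from 20 pA, my estimate would only fall to 67%, and nothing here suggests such an effect.

I'd report about 75% of the GABA-A shift as CB1-dependent, defined by AM251 sensitivity: (50 − 20)/(50 − 10), or 30 of 40 pA.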